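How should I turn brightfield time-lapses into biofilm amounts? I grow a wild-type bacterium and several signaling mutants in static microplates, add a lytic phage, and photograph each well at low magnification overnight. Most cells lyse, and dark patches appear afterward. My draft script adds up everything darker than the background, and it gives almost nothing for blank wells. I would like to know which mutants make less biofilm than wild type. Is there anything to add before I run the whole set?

Best answer: Add a strain that cannot make matrix, and see what your script scores when that strain gets phage. After lysis, matrix-deficient cells can form large aggregates that wild type lacks, possibly because released polymers push cells together. These could supply most of a mutant's signal, hiding or even reversing its defect. Blanks and uninfected wells may never show them.

1. Grow a mutant lacking essential matrix synthesis genes beside your strains, with and without phage, for the whole run. A regulatory mutant will not do, and redundant matrices may require several deletions.

2. Invert the images, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask.

3. Compare connected objects in infected matrix-null wells with wild-type colonies over time. The false objects may be the larger ones, so removing specks is insufficient.

4. Choose a maximum area that rejects them but keeps mature wild-type colonies. Apply it to every well.

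5. Sum inverted intensity inside the retained mask to get biomass. Report the excluded aggregates as a separate phenotype.

6. Before freezing the settings, test wells you did not tune on. The infected null should score near zero, while merged wild-type colonies and small mutant colonies should remain. Check that nearby cutoffs give the same conclusion.

7. Confirm the ranking with a matrix stain or reporter, since a filter designed to remove mutant objects cannot prove a defect.

If the films are confluent or the sizes overlap, label the matrix instead. If true communities are very large, also skip local normalization, which suppresses broad structures. Fit a Gaussian mixture to the intensities, subtract the lowest component mean, and use a fixed threshold.

Evidence for the size filter is narrow, so let your own null wells decide whether you need it.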